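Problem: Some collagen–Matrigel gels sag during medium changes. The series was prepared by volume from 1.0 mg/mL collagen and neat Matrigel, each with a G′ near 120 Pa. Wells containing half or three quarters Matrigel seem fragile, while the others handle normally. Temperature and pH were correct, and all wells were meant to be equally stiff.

Likely cause: Combining the stocks thins both networks and leaves fewer connected fibrils, which costs more stiffness than pore filling adds. G′ can survive 25% Matrigel yet sink beneath both pure values at 50–75%, so remaking the same recipe is unlikely to help.

Remedy: Run rheometry on three gels per ratio, because the soft range is poorly charted and may vary between lots. Rebuild weak blends from stronger collagen stock, keeping final collagen at 1.0 mg/mL. Measure those too, as they could overshoot your target.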